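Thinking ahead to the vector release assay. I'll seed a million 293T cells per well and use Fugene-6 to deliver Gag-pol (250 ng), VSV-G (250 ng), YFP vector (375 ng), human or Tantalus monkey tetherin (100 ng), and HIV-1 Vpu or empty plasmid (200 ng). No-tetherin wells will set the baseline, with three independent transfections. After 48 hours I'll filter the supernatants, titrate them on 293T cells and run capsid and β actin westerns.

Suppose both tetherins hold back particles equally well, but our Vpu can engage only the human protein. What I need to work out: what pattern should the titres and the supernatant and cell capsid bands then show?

Unequal tetherin expression is worth considering, since excess monkey protein could swamp Vpu and look resistant. Here, though, you stipulate equal restriction and no engagement of the monkey protein, so saturation isn't needed to explain anything. Too much human tetherin could make rescue incomplete, but twice as much Vpu plasmid as tetherin plasmid makes outright failure unlikely.

The other components offer little trouble. Fugene and filter losses are shared across wells, while empty plasmid balances Vpu. VSV-G doesn't appreciably counter tetherin under these conditions, and 293T cells have little of their own. Filtering removes cells with their tethered particles, as intended. Carried-over YFP protein should be faint beside true transduction.

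You should therefore see either tetherin alone lower the titre and supernatant p24 by similar amounts, as a rough estimate tenfold or more for titre. Vpu should restore both towards the no-tetherin baseline with human tetherin, leave both low with Tantalus tetherin, and change little without tetherin. Cellular Gag p55 and actin should stay broadly constant. Cellular p24 should be similar or somewhat stronger in restricted wells, because mature particles remain attached. That pattern indicates blocked release with species-specific rescue.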